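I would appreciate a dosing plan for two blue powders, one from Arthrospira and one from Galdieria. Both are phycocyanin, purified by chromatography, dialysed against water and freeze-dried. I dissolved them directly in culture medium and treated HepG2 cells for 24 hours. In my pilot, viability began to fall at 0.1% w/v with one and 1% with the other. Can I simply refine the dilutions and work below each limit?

Your powders are purified proteins that were dialysed before drying, so yes, go ahead. Direct preparation can mislead with dried whole algae, where growth-medium residue enters the lysate and can exaggerate toxicity. That biomass needs washing before disruption. In your material, chromatography and dialysis have already removed the medium, and there are no cells to pellet.

Prepare fresh stocks in culture medium and protect them from light. A 1% w/v solution contains 10 mg/mL. Run twofold dilutions spanning each pilot threshold, with both proteins on the same plate and a medium-only control. Keep the exposure at 24 hours if that is what the main experiment will use, and repeat on separate days.

Phycocyanin is coloured and fluorescent, so include cell-free blanks at every concentration if your viability readout is optical. Look at the monolayers as well.

Choose about half of each highest tolerated concentration and confirm viability there. For a direct comparison of activity, use a concentration that both preparations allow. If the difference in tolerance holds, report it as a difference between these two preparations.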